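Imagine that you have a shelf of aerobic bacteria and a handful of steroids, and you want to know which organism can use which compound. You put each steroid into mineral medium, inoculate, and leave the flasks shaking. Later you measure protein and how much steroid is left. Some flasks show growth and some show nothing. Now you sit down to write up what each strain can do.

Before you write "no", remember that you offered each steroid in just one way. A capable strain may need a carrier, and the right one depends on both strain and steroid. Cyclodextrin can succeed where tyloxapol fails, and the reverse happens too. Solubility won't guide you, since an organism can grow on plain cholesterol yet need help with the more soluble testosterone.

So first, and most important, plan three conditions for each pair: no carrier, methyl-β-cyclodextrin and tyloxapol. If glassware is short, start with one and take every negative through the other two. Do that before chasing induction or missing enzymes, and don't exclude a steroid because its gene cluster seems absent.

Second, check carrier tolerance on a substrate the strain likes. Reasonable starting points are 0.5–1 mM steroid with 0.5–1.5% cyclodextrin or 0.05–0.5% tyloxapol.

Third, give every condition two controls, one with cells but no steroid and one with steroid but no cells. Net growth is protein with steroid minus protein without. The fraction removed is one minus the ratio of steroid in the culture to steroid in the cell-free control. Extract the whole culture, and watch for metabolites.

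Fourth, give the remaining negatives another organic substrate that they grow on, again under all three conditions. Some strains remove a steroid only when fed, and they may need a carrier as well.

Fifth, write the conditions beside each result. Distinguish growth on steroid alone, complete removal without demonstrated growth on it, and conversion to accumulating metabolites. Sole-carbon use requires net growth and removal together, without extra substrate. One reproducibly positive condition suffices, while a negative means only "not detected under the conditions tried".

Finally, know the limits. The evidence comes from few strains, and the mechanism is unknown. These carrier needs concern actinobacteria on cholesterol or testosterone, and aren't established for cholate or for proteobacteria on testosterone, so let your own flasks decide. And no carrier can supply an enzyme that the organism lacks.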